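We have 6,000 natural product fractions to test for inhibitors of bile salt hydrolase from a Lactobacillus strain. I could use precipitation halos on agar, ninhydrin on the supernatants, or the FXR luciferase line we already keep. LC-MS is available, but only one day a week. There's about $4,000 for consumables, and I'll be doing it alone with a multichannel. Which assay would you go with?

I'd use ninhydrin, ideally with cleared lysate or purified enzyme. It should fit your budget at about 75 96-well plates. Halos are hard to quantify, and fractions can affect FXR directly.

- Start with 2 to 5 mM of your strain's preferred bile salt in pH 6 phosphate for 30 minutes at 37 °C, aiming for about 20% conversion. Avoid Tris and ammonium salts.
- Stop with TCA, spin, heat the supernatant with buffered ninhydrin in sealed PCR plates (95 °C, 15 minutes), and transfer to read at 570 nm.
- Include vehicle and no-enzyme controls on every plate.

Pilot two plates with matched fraction blanks, since amines in extracts can hide inhibition. Save LC-MS for confirming hits or, if that background is overwhelming, screening pools of five to ten.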